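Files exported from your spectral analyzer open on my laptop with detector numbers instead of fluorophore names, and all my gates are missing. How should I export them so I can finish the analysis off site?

You most likely exported the raw files, which hold one channel per detector. You need the unmixed FCS files for fluorophore names. Gates are stored in the experiment or workspace, so they have to travel separately.

1. Reopen the experiment in the instrument software and check the fluorophore and marker labels.
2. Run unmixing with your single-stain and unstained controls if that hasn't been done. You don't need to reacquire the samples.
3. Export the unmixed data as FCS. Menus vary by instrument, but Cytek SpectroFlo experiment exports contain separate Raw and Unmixed folders, so check whether you already have both.
4. Export the whole experiment too, including raw data and controls, so you can redo the unmixing later. Save a PDF of the plots, gate hierarchy and statistics.
5. Open one unmixed file on your laptop before leaving. If the names are right but the plots look odd, adjust the biexponential scaling.

In FlowJo or FCS Express, the dependable route is to redraw the gates on one sample, apply them to the group and compare percentages with your PDF. To keep the exact gates, open the full experiment in an offline copy of the acquisition software, which may need a license.

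If you're already off site, ask someone at the instrument to send the unmixed files and PDF.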